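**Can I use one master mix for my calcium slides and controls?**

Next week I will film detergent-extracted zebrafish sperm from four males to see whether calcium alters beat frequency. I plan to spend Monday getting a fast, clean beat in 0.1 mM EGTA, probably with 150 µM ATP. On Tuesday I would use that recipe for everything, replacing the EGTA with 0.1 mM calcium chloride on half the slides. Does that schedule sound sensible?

**Best answer**

What stands out is that Monday includes no calcium slides. You would be choosing ATP in the more forgiving condition. With demembranated zebrafish sperm, increasing ATP beyond 50 µM makes the beat faster in EGTA but reduces the share of cells that move. Your 150 µM would still look usable there. At Tuesday's calcium level, about pCa 4, the drop is worse, and 150–200 µM can halt every flagellum. You might then conclude that calcium simply switches beating off, even though sperm do beat in it at 50 µM ATP.

Use Monday to run 50, 100, 150 and 200 µM ATP in both solutions. Put 50 µM ADP in all of them, as it tightens the spread of frequencies in EGTA. Film by phase contrast at 100 frames per second within an hour of collection, and count still cells as well as timing the moving ones.

One master mix is right, provided it supports beating in both solutions. Expect that to mean slower flagella, and plan Tuesday's mix around 50 µM ATP plus 50 µM ADP.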